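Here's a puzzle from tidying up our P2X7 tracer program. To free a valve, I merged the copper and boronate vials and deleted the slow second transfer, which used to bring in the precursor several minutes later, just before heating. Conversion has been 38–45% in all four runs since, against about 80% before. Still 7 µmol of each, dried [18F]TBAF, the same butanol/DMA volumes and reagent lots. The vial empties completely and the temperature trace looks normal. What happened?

Most likely, that slow transfer was an accidental incubation, giving the dried fluoride several minutes with copper before meeting boronate. Losing it can halve conversion at your loading. A copper fluoride complex may form first and ease transmetalation, though that is unproven. The other possibility is that copper now consumes the precursor in the shared vial, through protodeboronation or coupling with butanol.

To distinguish them, split one fluoride batch between three manual reactions: copper five minutes before boronate, both added separately without a pause, and a premix aged as on the module. If only the first recovers, you need the incubation. If the first two recover, storage is responsible, and HPLC of the premix should show precursor loss.

Restoring separate additions covers both, so do that before using more precursor. Program five minutes of stirring at room temperature after the copper goes in. If you need that valve, try adding the boronate through an external syringe line after the hold, just before heating.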